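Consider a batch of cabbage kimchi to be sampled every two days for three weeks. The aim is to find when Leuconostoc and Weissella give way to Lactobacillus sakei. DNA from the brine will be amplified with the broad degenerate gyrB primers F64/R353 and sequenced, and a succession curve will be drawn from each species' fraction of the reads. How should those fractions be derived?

Counting only gyrB matches would tend to place the handover too early. These primers amplify parE too in Firmicutes, so a species produces G reads of gyrB and P reads of parE. Define its share s = P / (G + P). Discarding parE leaves

G = (1 − s)(G + P).

For Leuconostoc and its relatives, s is typically well above one half, whereas for L. sakei it is about 0.3. The factor (1 − s) therefore does not cancel between species, and their ratio can shift severalfold.

To remove that factor, assign reads against both genes and calculate s for each species. Unless it is negligible throughout, take

fraction = (G + P) / Σ(G + P),

summing over all species in the sample, with no halving.

This algebra restores discarded reads without establishing that they reflect cell numbers any better, and Leuconostoc can still fall short. Run a known mixture of the kimchi species, compare both calculations with it, and regard species that remain severalfold wrong as unreliable. Draw the succession from G + P unless G alone matches the mixture better.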